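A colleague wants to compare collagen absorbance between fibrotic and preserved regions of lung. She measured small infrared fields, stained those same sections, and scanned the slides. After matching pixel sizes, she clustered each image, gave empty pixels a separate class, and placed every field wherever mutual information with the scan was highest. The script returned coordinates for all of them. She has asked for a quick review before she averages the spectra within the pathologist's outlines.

Redo the placement with restricted mutual information before averaging any spectra. Her present score rewards any predictable pairing of labels, including a collagen-rich cluster lying over bare glass. A window straddling the section's edge can therefore beat the true site, and the averages would then describe the wrong tissue. Her separate class does not prevent this, because nothing tells the score that the two empty classes belong together.

She should confirm that infrared background was thresholded on raw integrated absorbance, since scattering correction makes empty pixels appear to absorb. For each candidate window, she then needs the mutual information MI over all pixels, the share b that is background in both images, and the share m that is background in only one. The quantity to maximize is

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b),

with MI in bits, α = 0.25, and a final term of zero if b = 0. Mismatched background now carries a modest cost, while any tissue cluster may still correspond to any other.

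The collagen comparison can proceed once airways and vessels line up, m is small, and positions hold with other cluster counts and with α from 0.2 to 0.4.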